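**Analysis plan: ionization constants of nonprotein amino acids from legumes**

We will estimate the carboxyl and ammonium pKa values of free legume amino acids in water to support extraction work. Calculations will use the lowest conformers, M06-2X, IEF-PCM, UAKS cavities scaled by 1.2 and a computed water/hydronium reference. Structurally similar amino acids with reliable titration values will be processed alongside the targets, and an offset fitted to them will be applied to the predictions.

**Choice of model.** With this cavity and reference, raw IEF-PCM amino acid pKa values exceed experiment by about two units on average. When such values are reported without fitting, D-PCM single points with escaped-charge compensation are the better choice. Our predictions include a fitted offset, which absorbs a shared bias whatever its origin. After such a fit, D-PCM no longer has the lead, so there is no reason to change models.

**Calculation.** We will optimize with `6-31+G*` and obtain final energies with `6-311++G**`, applying identical solvent settings to targets, calibrants, water and hydronium. Each raw pKa will equal ΔG/(RT ln 10) − 1.74, where ΔG is the free energy of proton transfer to water.

**Calibration.** The offset will be the mean of experimental minus calculated values among the calibrants. We will estimate prediction error by leaving out each calibrant in turn, refitting and predicting its constants.

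**Reporting.** We will add the offset to every target and report the calibrated IEF-PCM values with that error estimate.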